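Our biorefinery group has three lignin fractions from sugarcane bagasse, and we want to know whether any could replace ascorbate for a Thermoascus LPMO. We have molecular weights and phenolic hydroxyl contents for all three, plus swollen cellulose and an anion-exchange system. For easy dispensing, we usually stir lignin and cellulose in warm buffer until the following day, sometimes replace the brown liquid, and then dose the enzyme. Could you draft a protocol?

The most important change is to make each reaction from dry lignin and add the enzyme straight away. Small soluble phenolics seem to ferry electrons to the LPMO, and the solid does not readily replace them, so expect only traces of product from soaked, washed lignin. Keeping the brown liquid may not be enough, because a warm day with cellulose can depress the yield by itself. The reason is unresolved.

1. Prioritize the fraction with low molecular weight and plenty of free phenolic groups.
2. Weigh portions in advance if that helps, but do not wet or wash them.
3. In a single session, combine 10 mg/mL lignin, 2% w/v phosphoric acid swollen cellulose, buffer and 25 mg of enzyme per gram of cellulose. Use the same short delay from wetting to enzyme for every tube. If anything is not ready, reschedule the entire setup.
4. Alongside these, prepare blanks lacking enzyme, blanks lacking donor, and a reference containing 1 mM ascorbate.
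5. Shake liquid and solids together for 24 hours, starting at pH 5 and 50 °C and adjusting for your enzyme.
6. Run the chromatography and compare blank-corrected oxidized sugar areas. Ascorbate will probably give more product, along with some peaks of its own.
7. To see where a fraction's activity resides, assay the whole lignin, its extract and its washed solid separately.

The basis for this timing is slim, and other laboratories have had mixed outcomes, so verify it for bagasse. Run your unwashed day-old slurry beside fresh mixtures in replicate, timing both from enzyme addition, and calculate:

Ratio = (held area − held blank) / (fresh area − fresh blank).

Return to advance slurries only if the ratio is about one or higher. Shorter or colder holds are untested and need their own check. The penalty may not apply if your process later includes hydrogen peroxide or another reductant.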